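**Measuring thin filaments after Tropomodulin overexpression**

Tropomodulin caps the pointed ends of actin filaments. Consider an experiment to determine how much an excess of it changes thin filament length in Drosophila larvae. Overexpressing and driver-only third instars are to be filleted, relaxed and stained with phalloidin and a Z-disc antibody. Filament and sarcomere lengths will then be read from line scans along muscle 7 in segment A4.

Measure the whole fibre along with each line scan, and calibrate against it before comparing genotypes. Staging alone may leave a bias, because relaxed sarcomeres are longer in larger larvae, a trend very likely to continue within the third instar. Experience varies among laboratories, so test it locally, and test thin filaments separately.

Use larvae of equal age, and exclude Tubby animals, whose sarcomeres and actin filaments are both short. Prepare roughly 20 controls across the third-instar size range, keeping stretch uniform. Plot each dimension against fibre length, then multiply each slope by the difference between the genotypes' mean fibre lengths.

When a product is substantial relative to the expected effect, a serviceable remedy is to compare only fibres of, say, 400–500 µm. Recalculate the product within that subset to confirm that it has become small. When overexpression itself shifts fibre length, try covariate adjustment first and retain the unadjusted result, since the adjustment's performance is unsettled and it may subtract a real effect.

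Attribute a filament change to Tropomodulin once the size contribution has been shown to be negligible or has been accounted for.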